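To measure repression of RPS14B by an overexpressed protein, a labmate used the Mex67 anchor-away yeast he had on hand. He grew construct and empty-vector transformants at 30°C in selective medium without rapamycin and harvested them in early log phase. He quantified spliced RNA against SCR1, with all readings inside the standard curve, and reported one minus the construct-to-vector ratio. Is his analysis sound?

Yes, it is. Trouble arises when export is blocked and the nuclear exosome degrades the trapped mRNA, depleting the control and hiding repression. That is when deleting RRP6 can help. Anchor-away needs rapamycin to remove Mex67 from the nucleus, however, and these cells received none. Export continued, so he can keep his strain and report 1 − S(construct)/S(empty vector), with S as normalised spliced RNA, for growing cells. Findings on masking vary among labs, so if he later adds rapamycin, he should check whether his own control loses signal.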